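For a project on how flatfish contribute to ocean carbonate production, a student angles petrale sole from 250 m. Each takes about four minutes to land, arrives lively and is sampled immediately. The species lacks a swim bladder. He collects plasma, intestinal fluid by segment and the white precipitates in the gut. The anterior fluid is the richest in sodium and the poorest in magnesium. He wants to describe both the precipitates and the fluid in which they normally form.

A rapid haul can apparently push seawater into a fish's intestine within minutes, whether or not it has a swim bladder.

**1. Does his pattern demonstrate progressive salt absorption?**

It does not. Seawater entering from the front adds NaCl and dilutes Mg²⁺, producing the same pattern. He should compare osmolalities within each fish. Resting gut fluid nearly matches plasma, whereas an anterior excess of around 100 mOsm/kg suggests intrusion.

**2. How should he find the normal fluid composition?**

He should let most sole recover in aerated seawater at seabed temperature, keeping deck samples as a capture-affected comparison. As the necessary time is uncertain, he should stagger sampling from roughly nine days until values stabilise. After at least four unfed, undisturbed days, he samples them exactly as on deck, then tests group, segment and their interaction, allowing for repeated samples within fish. An effect of pressure remains possible.

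**3. Which existing measurements can he still use?**

Precipitate mass and mineral composition appear little affected by capture, as does intestinal total CO₂. Comparing his two groups will check this for sole.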